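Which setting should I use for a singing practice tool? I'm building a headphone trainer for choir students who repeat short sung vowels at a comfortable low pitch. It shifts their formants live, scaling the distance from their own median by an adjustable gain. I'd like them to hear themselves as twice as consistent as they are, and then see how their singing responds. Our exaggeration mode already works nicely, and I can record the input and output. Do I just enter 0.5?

Start at 0, and let recordings of the output tell you whether to go higher. Your shifter makes small errors when it estimates and filters formants. They hardly matter in exaggeration mode, but they can dominate when you shrink differences that were small to begin with. In speech, a gain of 0 can leave roughly half the deviation, so 0.5 will probably be too mild. That estimate has a narrow basis and may not carry over to singing or your software.

Here is how to find out.

1. Record a baseline, followed by runs at gains 0 and 1, capturing the microphone and the headphone feed. Measure both with a separate offline tracker, since your tool's targets only describe its intentions.
2. Average F1 and F2 over the same part of each note, say 40–60%. Add 5–30% if you care about corrections within a note.
3. Convert with c = 1200 × log2(F / baseline median), using the offline median for that singer, vowel and window. Each note's distance is D = sqrt(c1² + c2²).
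4. Work out R = mean heard D / mean produced D per singer. You want 0.5, so raise the gain only if R is clearly lower, and then measure again.
5. Make sure gain 1 returns about 1. Look over the tracks too, because mistracking or a steady offset can make attenuation look worse than it is.
6. Report everyone's R, and decide in advance to exclude attenuation runs with R of 1 or more from the behavioral analysis.

When you assess the singing, use sets of about 15 notes, since session averages can hide gradual movement away from the median. Check 95% ellipse areas to tell wider scatter from drift. If students keep correcting as before, you can say only that the reduction you measured had no detectable effect. They might still be using what remains, though R alone won't tell you whether it is audible.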